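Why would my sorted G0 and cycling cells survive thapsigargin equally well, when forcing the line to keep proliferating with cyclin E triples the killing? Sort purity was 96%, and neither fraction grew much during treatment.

Your cycling fraction probably stopped cycling and gained similar protection. Thapsigargin activates PERK, which lowers cyclin D1 and arrests cells in G1, so both fractions may spend most of the exposure resting. Cyclin E can bypass that arrest.

Check with 30-minute EdU pulses at 0, 8 and 24 hours in both fractions and the cyclin E cells, each with vehicle controls. If only the cyclin E cells keep incorporating in drug, that fits. If the cycling fraction stalls in vehicle too, blame sorting. Either way, image a live CDK2 reporter in unsorted cultures before and throughout treatment. Compare subsequent survival of cells that were already resting, have switched off or are still cycling once most switching is over.

Cyclin E also causes replication stress, which could add killing independently. Check gamma-H2AX without drug, and whether CDK2 inhibition rescues survival.

To test the starting state, try a shorter exposure and score colonies, remembering that thapsigargin washes out poorly.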